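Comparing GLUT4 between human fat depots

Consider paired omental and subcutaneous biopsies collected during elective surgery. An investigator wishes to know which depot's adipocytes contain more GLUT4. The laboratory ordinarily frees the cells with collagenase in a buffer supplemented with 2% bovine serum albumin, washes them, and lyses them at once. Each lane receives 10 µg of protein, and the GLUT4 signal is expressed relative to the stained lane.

For this purpose, albumin should be excluded from digestion onward, because washing cannot be trusted to remove it. The remainder is counted as sample protein, which lowers apparent GLUT4 expression. It can also bind antibody at 60–65 kDa, deceptively close to GLUT4 at about 54 kDa. Digest in albumin-free buffer with 0.05% collagenase I, wash three times without albumin, and lyse. Yield seems unaffected, but this is poorly established. Confirm it by isolating part of a biopsy each way, and probe both lysates for albumin.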